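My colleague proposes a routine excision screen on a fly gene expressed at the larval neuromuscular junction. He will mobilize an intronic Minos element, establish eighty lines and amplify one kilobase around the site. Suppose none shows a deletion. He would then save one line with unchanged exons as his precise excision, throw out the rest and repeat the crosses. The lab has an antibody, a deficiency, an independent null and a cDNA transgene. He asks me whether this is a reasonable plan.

The PCR is fine for showing that the element has left, but he should hold on to the stocks. A Minos excision can be complete, with no coding change, and still leave no detectable protein. He could discard the allele he wants or name a mutant as his control.

The neurexin allele nrx[313] is such a case. Its only identified change, from thinly documented sequencing, is a tiny deletion in conserved intronic DNA roughly 3 kb from the insertion site. That might remove a regulatory element, or merely accompany an undetected rearrangement.

I recommend these steps.

1. Retain lines whose marker expression is lost or altered.

2. Establish that the antibody gives no specific signal in animals lacking the gene.

3. Stain the proposed control and, if PCR finds no alleles, all the other lines. Use homozygotes or excision-over-deficiency animals, with wild type and the null processed alongside. A handful of normal lines cannot rule out a rare mutant among the rest.

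4. Repeat weak results. Cross each consistently weak line to the deficiency and to the independent null, scoring both staining and phenotype. If it complements, suspect a background mutation or the staining itself.

5. If it fails to complement, keep it, test rescue with the cDNA and finish staining any remaining lines. These tests identify the gene without identifying the responsible DNA change. A blank stain also leaves open whether the allele is a null or a strong hypomorph.

6. Sequence the gene region, introns included, alongside wild type and a phenotypically normal excision. Check noncoding differences for conservation and look for rearrangements. Keep a genetically confirmed allele however harmless its sequence appears.

The frequency of these alleles is unknown, so staining may find nothing, and it isn't proven to beat PCR as a first screen. With no deletions in hand, though, he should stain before discarding, and choose a control with normal sequence, protein and phenotype.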